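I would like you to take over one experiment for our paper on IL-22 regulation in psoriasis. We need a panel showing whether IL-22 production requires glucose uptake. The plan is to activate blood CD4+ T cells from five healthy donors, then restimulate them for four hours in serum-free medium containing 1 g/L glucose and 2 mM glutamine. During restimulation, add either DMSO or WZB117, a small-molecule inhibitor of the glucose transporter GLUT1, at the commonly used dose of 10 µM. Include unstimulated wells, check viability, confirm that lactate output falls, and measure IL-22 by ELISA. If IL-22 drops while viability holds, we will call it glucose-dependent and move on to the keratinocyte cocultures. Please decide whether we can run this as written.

The inference requires that WZB117 lower IL-22 by restricting glucose and by nothing else. One possible weakness is that activated T cells also express GLUT3, so uptake might continue. The lactate measurement would expose a failed block, however, and this could not produce a false drop in IL-22. Cell death is covered by the viability check. Four hours is short for secretion, but the cells are already activated, and the unstimulated wells will show whether the signal is usable.

The dose needs more thought. As a matter of background knowledge, 10 µM comes largely from cancer cell culture, typically with serum and often with much more glucose. WZB117 is lipophilic, so serum albumin would be expected to bind a good share of it. This medium has no serum, and unless it is supplemented with albumin, the same nominal dose could deliver considerably more free drug. Lower glucose should mainly strengthen the intended inhibition, but extra free compound could also disturb mitochondria, signaling or secretion.

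Would the planned checks catch that? A cell impaired in those ways can still exclude a viability dye at four hours. Its lactate output can also fall, because restimulation itself drives glycolysis and anything that blunts activation will reduce it. Lower IL-22, lower lactate and intact viability could therefore all appear without IL-22 needing glucose. This is a risk, not an established artifact, but five donors would reproduce it as faithfully as a real effect.

Serum-free medium makes the direct test easy, since no serum glucose has to be removed. Cells from each donor can be washed and restimulated in the glucose-free version, with glutamine unchanged, with or without glucose restored to 1 g/L, each with DMSO or WZB117. Complete withdrawal should restrict supply at least as much as a transport inhibitor does. If IL-22 survives withdrawal but falls with the drug, the drug is very probably acting elsewhere.

The experiment should not run as written. Add the withdrawal comparison, and call IL-22 glucose-dependent only if it falls without glucose while viability holds.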